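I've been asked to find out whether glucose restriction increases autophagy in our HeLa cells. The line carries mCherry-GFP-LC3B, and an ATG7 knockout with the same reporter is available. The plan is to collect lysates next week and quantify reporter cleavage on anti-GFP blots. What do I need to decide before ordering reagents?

Above all, I need to decide which fragment counts. My reflex is free GFP, but that could leave me measuring empty membrane. In NH4Cl-treated Dictyostelium, mRFPmars-GFP-ATG8a gives joined RFP-GFP and no detectable free GFP, with less product when ATG12 or ATG16 is missing. Autolysosomes probably make it, though cutting elsewhere or during lysis is possible. With human cells and a different red protein, I have to check for that pattern.

I'll set up parental and knockout cells with similar reporter levels, each with and without NH4Cl at a dose suited to HeLa. I'll lyse straight into hot SDS buffer, retain 20–100 kDa, and probe for GFP, mCherry and a loading control. The joined pair should run near 54 kDa and free GFP near 26.

A fragment qualifies if NH4Cl raises it reproducibly, and more in the parent than in the knockout. That tells me it behaves like an autophagy readout, without locating the cut.

For the glucose experiment I'll score whichever qualifies, free GFP included. If both fail, I'll switch to another flux assay.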